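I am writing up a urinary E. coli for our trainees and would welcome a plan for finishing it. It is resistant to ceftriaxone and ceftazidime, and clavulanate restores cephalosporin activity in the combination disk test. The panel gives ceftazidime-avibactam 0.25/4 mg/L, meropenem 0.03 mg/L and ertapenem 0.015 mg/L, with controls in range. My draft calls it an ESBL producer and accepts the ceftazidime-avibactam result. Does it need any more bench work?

Holding this report for a metallo-β-lactamase search would delay a sound answer. Those enzymes are a concern in carbapenem-resistant isolates, where a susceptible ceftazidime-avibactam result cannot exclude them because standard media may supply too little zinc. Your isolate's meropenem and ertapenem MICs lie well below even the carbapenemase screening cutoffs, so there is no carbapenem resistance to explain. Clavulanate synergy accounts for the cephalosporin pattern.

Keep the ESBL interpretation, release the susceptibilities normally, and show the trainees the disk result as your evidence. No further bench work is needed.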